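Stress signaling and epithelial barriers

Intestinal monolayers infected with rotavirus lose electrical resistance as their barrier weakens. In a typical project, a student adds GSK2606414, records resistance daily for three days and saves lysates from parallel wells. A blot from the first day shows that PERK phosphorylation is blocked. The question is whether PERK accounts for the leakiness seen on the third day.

Answering it requires blotting phosphorylated and total IRE1α beside PERK on every day of recording. Compare the phosphorylated-to-total ratio between drug and vehicle. In Zika-infected A549 cells, this inhibitor partly suppresses IRE1α phosphorylation on days two and three, although day one looks clean. Whether intestinal cells behave similarly must be measured. ATF4 and spliced XBP1 are poor substitutes, since they can vanish while the sensors remain phosphorylated. If both sensors respond, try titration, which may fail to separate them, and test attribution by depleting PERK.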